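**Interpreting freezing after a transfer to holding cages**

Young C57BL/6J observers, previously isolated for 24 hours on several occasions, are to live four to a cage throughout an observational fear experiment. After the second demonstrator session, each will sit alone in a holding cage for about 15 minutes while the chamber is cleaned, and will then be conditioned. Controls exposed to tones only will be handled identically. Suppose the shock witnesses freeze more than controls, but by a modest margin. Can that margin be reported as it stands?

Such data arise when witnessing distress adds to an observer's later freezing, with the tone-only controls showing how much would occur without that experience.

Housing can distort the reading when young C57BL/6J observers with earlier day-long isolations live alone for about two days, from the day before habituation until testing. Those mice freeze less, mainly during their own tone–shock trials, and can be mistaken for weak learners.

Here the observers live with cagemates and spend only about 15 minutes in the holding cage. Group-housed C57BL/6J observers still show enhanced freezing after a wait of that length. It is an ordinary procedural separation, and a modest margin is no reason to redesign it or add an isolation experiment.

Keep the holding time the same for both groups. Score the initial tone-only responses apart from those after direct shocks begin, using the former as the cleaner measure of socially acquired fear. Report the difference between witnesses and controls with its confidence interval, and continue using the holding cages.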